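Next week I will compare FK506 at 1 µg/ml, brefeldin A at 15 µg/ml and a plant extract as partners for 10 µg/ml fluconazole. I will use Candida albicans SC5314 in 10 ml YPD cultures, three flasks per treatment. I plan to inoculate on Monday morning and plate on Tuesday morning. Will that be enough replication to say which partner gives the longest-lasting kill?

Three flasks is reasonable, but the experiment needs to run until Thursday. At these doses FK506 lets the yeast grow back, whereas brefeldin A holds counts at or below detection at 72 h. Tuesday's plates cannot tell you which pattern the extract will follow, however well it kills at first.

Inoculate at about 10⁵ CFU/ml and add untreated and single-agent flasks. Take samples immediately and at the same hour on Tuesday, Wednesday and Thursday, even from clear flasks. Spread washed cells on drug-free agar, using 100 µl undiluted as well as a long dilution series.

Net kill is Monday's log₁₀ CFU/ml minus Thursday's, and three logs is conventionally called fungicidal. For blank plates, enter the 10 CFU/ml detection limit and give the kill as a minimum. For the rest, subtract each flask's lowest log₁₀ count from its Thursday value, and treat a rise beyond replicate variation as regrowth.

Report Tuesday's results as early killing, and rank on Thursday's counts. If both the extract and brefeldin A are undetectable then, award them joint first place.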